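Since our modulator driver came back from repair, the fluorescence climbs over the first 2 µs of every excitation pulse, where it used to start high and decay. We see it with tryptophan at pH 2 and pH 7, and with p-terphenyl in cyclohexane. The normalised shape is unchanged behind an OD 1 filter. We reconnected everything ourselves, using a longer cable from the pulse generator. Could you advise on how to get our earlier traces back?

Your light pulses are almost certainly turning on slowly, most likely because of the repaired driver. A shape independent of sample and intensity rules out photophysics.

Put a fast photodiode after the modulator and view it alongside the signal at the driver input. If the electrical edge is poor, restore the old cable and check termination (usually 50 Ω), amplitude and offset. Cable length alone shouldn't cost 2 µs.

If that edge is sharp but the light is slow, check that you're using the fast digital input, as any analogue level input may be slower. Otherwise, send both traces to the repairer and ask for the original rise time.

Meanwhile, borrow a driver or include the measured pulse shape in your fits, treating microsecond rates as provisional.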